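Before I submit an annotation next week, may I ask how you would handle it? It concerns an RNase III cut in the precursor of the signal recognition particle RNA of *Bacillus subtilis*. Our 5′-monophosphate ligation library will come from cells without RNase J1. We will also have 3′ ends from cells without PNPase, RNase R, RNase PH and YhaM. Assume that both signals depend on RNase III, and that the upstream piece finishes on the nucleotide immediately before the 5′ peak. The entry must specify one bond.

Annotate the bond directly before your 5′ peak.

There is a situation in which that would be a mistake. When *B. subtilis* lacks RNase J1, cuts by the EndoA nuclease or the glmS ribozyme are read two nucleotides too far downstream, and EndoA peaks can lie farther still. Their original ends carry hydroxyls and escape the ligation. Such cuts have to be located independently.

RNase III produces a ligatable monophosphate, and your two maps already supply independent evidence of position. Removing those four exonucleases keeps the upstream end at the cleavage site. A displaced 5′ peak, however it arose, would be separated from that end by a gap. Yours sit side by side.

My plan is therefore the standard one. Enter the upstream piece's last nucleotide and the peak nucleotide as the two sides of the cut. Name RNase III as the enzyme, and list the adjoining ends and their source strains as evidence. Submit those coordinates as they stand, with no further experiment.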